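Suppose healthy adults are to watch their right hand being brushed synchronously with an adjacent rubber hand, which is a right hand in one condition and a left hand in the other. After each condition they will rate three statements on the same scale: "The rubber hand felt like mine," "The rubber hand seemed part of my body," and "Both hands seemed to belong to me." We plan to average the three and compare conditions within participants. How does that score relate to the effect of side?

Start with a simple model of one answer. In each condition, let a person's rating on item j be

r_j = b_j + w_j × O + e_j.

Here b_j is that person's baseline for the item, O is their feeling of ownership, w_j is how strongly the item follows ownership, and e_j is response noise.

Subtract the left-hand rating from the right-hand rating. The baseline cancels, leaving

d_j = w_j × D + u_j,

where D is the person's drop in ownership and u_j is the difference between the two noise terms.

Now average over k items. This gives

d = W × D + U,

where W is the mean of the weights and U is the mean noise. If the noise terms are independent and each has variance v, then U has variance v/k. Correlated noise makes that gain smaller. Averaging therefore preserves the signal and reduces noise, provided that every item follows the change in ownership.

That requirement fails when an item asks about touch on both hands. Such ratings stay high with a wrong-sided hand, so their weight in this comparison is near zero. Averaging one with an ownership item of weight 1 gives W of about one half, and the effect can be missed. Those two kinds of item need separate scores.

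The three statements here ask about the hand being mine, being part of my body and belonging to me. All measure ownership, so all contribute to W, and the planned average is appropriate.

Calculate each participant's three-item mean in each condition, and subtract left from right to obtain d. With n participants, compute

t = mean(d) / (SD(d) / √n),

using n − 1 degrees of freedom. Keep the average as planned, and if the difference is reliably positive, conclude that the wrong-sided hand lowers ownership.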